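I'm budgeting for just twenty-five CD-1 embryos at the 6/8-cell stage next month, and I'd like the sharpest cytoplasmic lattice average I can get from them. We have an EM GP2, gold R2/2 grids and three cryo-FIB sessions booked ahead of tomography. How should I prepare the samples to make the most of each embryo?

Most people would freeze them whole in 7.5% each of DMSO and ethylene glycol, but isolated blastomeres give more lamellae per embryo and clearer images. They also vitrify at a third of that dose. This may explain the clarity, though much could be due to hardware and milling.

Remove the zona, trypsinize briefly, wash and separate the cells. Incubate for 3 minutes in KSOM with 1.75% of each cryoprotectant, then 3 minutes with 2.33%. Space them out on grids, blot for 6 seconds, plunge within about 10 minutes of starting dissociation, and mill automatically.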